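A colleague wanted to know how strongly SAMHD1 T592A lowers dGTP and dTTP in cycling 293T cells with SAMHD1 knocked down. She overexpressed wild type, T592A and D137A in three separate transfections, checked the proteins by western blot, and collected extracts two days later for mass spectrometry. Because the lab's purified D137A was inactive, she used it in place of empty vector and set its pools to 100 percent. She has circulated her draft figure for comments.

The baseline needs replacing before this figure can be interpreted. D137A has a defective allosteric site, but its catalytic machinery remains, and at high expression it can give pools intermediate between empty vector and wild type. If that happened here, the figure understates depletion by both wild type and T592A. It also hides any effect of D137A by definition.

She should repeat the transfections with empty vector and the active-site mutant D207N added, keeping SAMHD1 levels comparable. D207N becomes the hydrolase-dead control, and D137A becomes a test sample.

For dGTP and dTTP separately, she should report R = (empty vector − mutant) / (empty vector − wild type), with uncertainty across transfections. The working expectation is about zero for D207N, about one for T592A and something in between for D137A. These values describe depletion and should not be presented as relative enzyme rates.

D137A has not behaved alike in everyone's hands, so her own comparison with vector must settle whether the old baseline was depressed. A single-nucleotide incorporation assay on the same extracts would provide a useful cross-check.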